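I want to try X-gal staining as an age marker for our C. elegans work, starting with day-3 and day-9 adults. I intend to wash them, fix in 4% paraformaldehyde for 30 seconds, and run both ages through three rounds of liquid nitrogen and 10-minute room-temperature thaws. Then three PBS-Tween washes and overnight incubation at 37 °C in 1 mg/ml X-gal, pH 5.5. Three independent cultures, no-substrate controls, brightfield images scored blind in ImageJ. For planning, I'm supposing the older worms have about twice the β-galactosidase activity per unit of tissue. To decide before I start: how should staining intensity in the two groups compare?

Freeze–thawing affects both substrate entry and enzyme survival, but both ages get the same three cycles. To erase your difference, handling would have to halve the signal specifically in older worms. That seems unlikely with about 30 minutes of thawing, and their more fragile tissues should, if anything, admit substrate more readily.

Could the overnight reaction run out of substrate? X-gal at 1 mg/ml is about 2.4 mM, so 100 µl holds roughly 240 nmol. A hundred worms occupy roughly 0.5 µl, and even 10 mM of cleaved substrate throughout them would consume only 5 nmol. Once they are permeabilised, diffusion across some 30 µm should take minutes, against about 16 hours of incubation. Dense precipitate could saturate the image, but with endogenous enzyme this is more likely to compress the difference than abolish it.

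Bacteria retained in older guts could add blue if your food strain is lacZ-positive. Staining at pH 5.5 favours the lysosomal enzyme, and any bacterial contribution would go in the same direction, so just exclude luminal staining when scoring.

On your supposition, day-9 worms should stain more strongly than day-3 worms, though not necessarily twice as strongly. Measure background-corrected optical density in matched regions, allowing for body thickness, and shorten the incubation if those regions approach opacity.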